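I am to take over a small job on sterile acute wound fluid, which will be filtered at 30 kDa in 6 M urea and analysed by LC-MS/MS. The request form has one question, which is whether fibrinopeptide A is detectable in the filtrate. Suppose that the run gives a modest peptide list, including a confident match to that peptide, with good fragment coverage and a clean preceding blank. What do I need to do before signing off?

My first thought is that urea by itself gives shorter peptide lists from this kind of fluid than urea with 0.05% RapiGest. If I were cataloguing the sample, or about to describe it as containing few peptides, I would re-extract it with that additive. But the form asks only whether one peptide can be detected, and I would have a convincing spectrum with no sign of carryover. However many other peptides were missed, they could not undo that identification. I will report fibrinopeptide A as detected and close the job with the urea-only preparation.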